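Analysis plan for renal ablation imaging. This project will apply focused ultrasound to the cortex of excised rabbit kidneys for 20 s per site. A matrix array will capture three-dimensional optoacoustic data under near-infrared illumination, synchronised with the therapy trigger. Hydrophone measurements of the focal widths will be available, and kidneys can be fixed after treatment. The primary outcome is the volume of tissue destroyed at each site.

Rationale. We will not define destruction by the size of the signal increase. In ex vivo mouse brain at 780 nm, an ablated core shows an early gain followed by a loss during exposure, and the tissue around it sometimes ends up with the greater gain. Findings are inconsistent across laboratories, and the behaviour is not established for kidney or other wavelengths, so validation comes first.

Validation. At a few initial sites, including one given mild, non-injurious heating, we will compare histology with focal, peripheral and unsonicated traces. Unsonicated tissue should remain level. A decline beginning before the trigger ends should appear at every lesioned site and at no other.

Preparation. Each acquisition will open with 10 s of baseline. Voxel values will be expressed as relative departures from their baseline median. Voxels that fall from onset will be excluded, whereas those that fall after rising will be retained. Traces will then be averaged within concentric ellipsoidal shells proportioned to the measured focus.

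Classification. An exponential heating curve will be fitted to every shell. Frames after switch-off will be omitted, since cooling lowers amplitude regardless of injury. A shell will be flagged when R² is below 0.95 and its trace exceeded noise before the rise was interrupted. The second condition prevents flat traces from qualifying. The R² threshold is a starting value and will be calibrated on the histology. A visible decline will not be required of each shell, because brain lesions extend into shells that simply plateau.

Outcome. We will evaluate V = (4/3)πhr³ at the inner and outer lateral radii of the outermost flagged shell, with h equal to the ratio of axial to lateral focal width. The report will note that this coarse estimate is often one shell short in brain, so unflagged tissue may be injured.

Decision. These ranges will serve as the primary outcome if validation succeeds. Should downturns and lesions occur apart, all volumes will be measured histologically.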